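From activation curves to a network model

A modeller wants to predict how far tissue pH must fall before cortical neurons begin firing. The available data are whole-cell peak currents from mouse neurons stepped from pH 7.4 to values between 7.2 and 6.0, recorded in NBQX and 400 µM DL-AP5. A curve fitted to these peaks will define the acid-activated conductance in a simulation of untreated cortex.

The predicted threshold inherits any bias in the curve. Here the L-isomer of AP5 potentiates acid-sensing ion channel 1a (ASIC1a) during mild steps while leaving the saturated peak unchanged. Normalizing to pH 6.0 therefore preserves the distortion, and the simulated neurons may fire with too little acidification.

To see the scale, use I/Imax = 1/[1 + 10^(n(pH − pH50))], where pH50 is the half-activation point. With an illustrative Hill coefficient n = 3, moving pH50 from 6.7 to 6.8 raises activation at pH 7.0 from 0.11 to 0.20. A tenth of a unit nearly doubles the model's input.

The evidence is too sparse to supply a correction factor, so obtain a new curve. Record in 50 µM D-AP5 and 10 µM NBQX, set the finished solutions to within 0.02 pH units, and space steps more than a minute apart. Confirm the current's identity by ASIC blockade, then refit and rerun the simulation. If the model represents ischemia, also measure a curve with glutamate present, because glutamate itself potentiates ASIC1a despite receptor blockade.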